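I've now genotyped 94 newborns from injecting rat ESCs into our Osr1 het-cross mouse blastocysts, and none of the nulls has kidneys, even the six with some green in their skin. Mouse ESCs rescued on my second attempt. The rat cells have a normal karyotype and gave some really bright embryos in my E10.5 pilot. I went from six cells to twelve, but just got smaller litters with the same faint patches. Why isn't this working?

Most likely, the embryos that could make kidneys are dying before you score them. Rat cells contribute poorly to mouse kidneys, so rescue takes high overall chimerism, roughly a third or more in the tail. Such embryos tend not to survive beyond about E14.5, probably because of heart defects. That fits bright embryos at E10.5, faint newborns and smaller litters with twelve cells. Your mouse rescue shows that the niche and your technique are sound.

Go back to six to eight cells and collect at E13.5. Osr1 nulls usually die in utero with heart defects, so also confirm your newborn genotypes with a mouse-specific assay and check how long your allele normally survives.

Another possibility is a line that fades during organogenesis despite its normal karyotype. The fix there is to compare two other low-passage lines in wild-type hosts.

To separate these, collect about 30 to 40 embryos each at E11.5 and E13.5, with a few mouse ESC controls. Count resorptions, genotype sorted GFP-negative cells, and measure tail chimerism by flow. Plot kidney number against it, since the threshold is approximate. Stain the kidney region for GFP, Six2 and Pax2, using antibodies that recognise both species. Highly chimeric nulls with few rat Six2 cells indicate a lineage barrier. Bright but dying embryos and rising resorptions indicate selective loss, while fading everywhere without deaths points to the line. If rat mesenchyme forms in nulls but no ureteric bud enters, suspect the duct, which also needs rat cells, or signalling to it. For later differentiation, culture E13.5 kidneys on filters in DMEM with 10% serum for five to seven days.

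Before injecting again, section any kidneys you saved from chimeric littermates. Rat cells in nephrons would be encouraging, but their absence in these weak chimeras cannot rule out rescue.

If highly chimeric E13.5 nulls lack kidneys with a second line too, I would stop these injections. Reverse the species if you just need an interspecies kidney. If it must be rat, transplant rat nephron progenitors into fetal mouse kidneys with Six2-driven ablation, accepting that the collecting ducts will remain mouse.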